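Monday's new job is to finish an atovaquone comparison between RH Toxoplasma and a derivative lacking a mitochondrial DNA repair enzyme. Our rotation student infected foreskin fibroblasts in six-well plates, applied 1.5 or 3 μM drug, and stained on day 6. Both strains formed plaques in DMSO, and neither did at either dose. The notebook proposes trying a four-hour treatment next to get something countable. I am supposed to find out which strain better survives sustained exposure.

A four-hour pulse would measure recovery after washout, which is a different question. What I need is more time. Repair-deficient parasites may be alive under atovaquone yet too slow to leave holes by day 6.

I will keep both doses, adding them after 500 tachyzoites per well have had 4–5 hours to invade and I have aspirated the rest. The drug then stays on, and both strains' scoring plates sit untouched until roughly day 12.

I need spares for microscopy on days 5 and 7, where clusters of healthy vacuoles will tell me to keep waiting. They will also help me adjust the endpoint, which has support from only one lineage. An extra treated set comes down on day 5. DMSO controls get their own plates, fixed on day 6 before plaques merge.

After methanol and crystal violet, I will count even tiny plaques under the stereomicroscope and report 100 × treated / DMSO counts per strain, with both fixation days. Abundant early plaques would suggest resistance, and exclusively late ones would suggest tolerance.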